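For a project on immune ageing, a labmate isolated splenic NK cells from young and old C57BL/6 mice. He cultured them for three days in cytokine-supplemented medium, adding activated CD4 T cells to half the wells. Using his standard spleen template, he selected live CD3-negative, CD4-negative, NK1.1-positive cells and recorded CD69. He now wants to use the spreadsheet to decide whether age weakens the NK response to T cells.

The spreadsheet cannot settle this yet, because the template may count different portions of the NK population in different wells. Human NK cells can acquire CD3 from activated T cells, and by three days most may stain weakly for CD4. If mouse cells behave similarly, his gate discards NK cells that probably had T cell contact. An age difference in that loss could hide or mimic a difference in response.

He should rerun the cultures with NK identity established before mixing.

1. Measure the purity of each NK preparation, because contaminating T cells would carry the label too.
2. Stain the NK cells with 5 µM CFSE at room temperature for 10–15 minutes. Quench and wash thoroughly, and reduce the dose if survival suffers.
3. Distribute each labelled preparation between wells with and without T cells. Add undyed NK wells to assess the label's effects, plus undyed T-only wells.
4. Collect with EDTA and pipetting. Stain for viability, NK1.1, NKp46, CD3, CD4 and CD69, avoiding FITC antibodies.
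5. Read CD69 on every live, single, CFSE-positive cell. Confirm the NK markers, but keep CD3-positive and CD4-dim events. This is the change that matters most.
6. Check that T-only wells contribute almost nothing and that dividing NK cells remain brighter than undyed cells. Treat events with T cell levels of CD4 and increased pulse width as likely conjugates.

He should then apply his old template to the labelled cells and record the excluded fraction, f, for each mouse. Multiplying f by the CD69 percentage in retained cells minus that in excluded cells, f × [P(retained) − P(excluded)], gives the template's error.

This check matters because the evidence rests on a few human donors, with transfer seen directly only for CD3. He should not assume either the size of the loss or a bias in CD69 for mice.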